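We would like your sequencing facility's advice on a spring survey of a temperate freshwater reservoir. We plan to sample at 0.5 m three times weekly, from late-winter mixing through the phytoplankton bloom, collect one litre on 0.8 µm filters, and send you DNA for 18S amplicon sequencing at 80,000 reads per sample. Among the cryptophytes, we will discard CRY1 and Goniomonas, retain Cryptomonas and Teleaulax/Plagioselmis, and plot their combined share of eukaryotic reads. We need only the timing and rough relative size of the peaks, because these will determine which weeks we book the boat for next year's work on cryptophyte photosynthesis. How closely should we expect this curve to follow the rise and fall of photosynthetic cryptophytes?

The curve will follow photosynthetic cryptophytes only if the retained reads come from photosynthetic cells and their share tracks abundance.

Collection and sequencing look adequate. A 0.8 µm filter retains these cells, three samples weekly should resolve peaks lasting a week or more, and even a 1% share gives 80,000 × 0.01 = 800 reads. Vertical migration could add noise after stratification, but is less likely to conceal a sustained bloom.

The denominator is harder to dismiss. Diatom growth can depress the cryptophyte share while cryptophyte numbers are rising. The filter also collects ciliates and small animals with many ribosomal gene copies. A stray copepod should cause an isolated dip, but sustained changes could shift or reorder peaks.

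The taxonomic selection also leaves a gap. Discarding CRY1 and Goniomonas removes known heterotrophs, but Cryptomonas itself includes colourless, nonphotosynthetic lineages, including the former Chilomonas. They live on organic matter and could increase as the bloom decays, producing a peak that would send the boat out in the wrong weeks. Their abundance here is unknown, and short 18S fragments may not separate them from pigmented relatives. Plastid markers would not automatically help, because these cells retain plastid genomes. Cryptophyte DNA inside grazers could also prolong a peak, though probably by less.

The curve will probably locate the broad cryptophyte season, but that expectation deserves only moderate confidence, and the ranking of individual peaks deserves less, especially late in the bloom. The survey should go ahead with one addition: prepare and freeze a slide from a measured, glutaraldehyde-fixed aliquot on each date, then count cryptophytes showing chlorophyll and phycoerythrin fluorescence in weekly samples and around candidate peaks. The boat should be booked for the weeks in which those pigmented cells peak.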